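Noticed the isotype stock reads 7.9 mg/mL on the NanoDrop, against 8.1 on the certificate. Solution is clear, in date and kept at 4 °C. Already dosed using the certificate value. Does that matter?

No, that doesn't matter. The difference is about 2.5%, which is within the normal disagreement between a NanoDrop and a manufacturer's measurement. Even if your reading were exactly right, an intended 200 µg dose would have been 195 µg, which is of no consequence for an isotype control. Clear, in-date stock kept at 4 °C gives you no other reason for concern.

Keep using 8.1 mg/mL for the remaining doses so that they are all calculated the same way, and note the lot number and your reading in your records. There is no need to top up or repeat anything.

If you check a future lot, these points will help:

- Use the IgG setting, which assumes an A280 of about 1.37 for 1 mg/mL. The generic protein setting will read about 37% higher.
- Blank with the matching buffer and average two or three fresh 2 µL drops, taken from a small aliquot so that the stock stays sterile.
- Follow up a repeatable difference of more than about 10%, or any cloudiness or precipitate.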